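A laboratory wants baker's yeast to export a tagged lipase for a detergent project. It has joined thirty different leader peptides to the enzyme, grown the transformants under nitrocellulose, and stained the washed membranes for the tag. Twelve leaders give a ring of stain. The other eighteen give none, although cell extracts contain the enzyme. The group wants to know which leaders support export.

A ring appears only when enough protein is made, released and captured to exceed the membrane's detection limit. A blank therefore fits either no export or export that the plate missed. It follows that all eighteen leaders need a more sensitive test.

Grow them in liquid, separate cells from medium during exponential growth, concentrate the medium, and immunoblot both fractions.

Concentration also makes slight leakage visible, so the readout must account for production. Let P and S be the unsaturated cell and medium band intensities. If the medium lane represents c times as much culture as the cell lane, the released amount on the same scale is S/c. The total is S/c + P, which gives:

Secreted fraction = (S/c)/(S/c + P).

When P is enormous, a faint S yields almost zero and does not establish export.

Broken cells also contribute to S, so confirm that a cytosolic marker stays with the cells in each culture. The formula supplies no cutoff. Run a known secreted construct and a leaderless enzyme alongside, and accept leaders whose share clearly exceeds the leaderless background.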